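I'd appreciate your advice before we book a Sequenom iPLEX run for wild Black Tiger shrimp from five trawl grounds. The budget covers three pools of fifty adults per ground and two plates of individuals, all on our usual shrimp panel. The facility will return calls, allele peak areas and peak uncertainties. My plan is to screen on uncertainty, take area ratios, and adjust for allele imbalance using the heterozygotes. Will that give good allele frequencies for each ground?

I'd make two changes. Put the uncertainties into the calculation itself, because subtracting them can markedly reduce homozygote scatter in this species with little effect on heterozygotes. Also calibrate on all three genotypes. Some homozygote means stay roughly a quarter of the scale from 0 or 1 even after subtraction, and your heterozygote adjustment would leave that bias in place.

1. In every well, individual or pooled, calculate A′ = area_A − uncertainty_A and B′ = area_B − uncertainty_B.
2. Filter weak assays, for instance where A′ + B′ is under 3, then change remaining negatives to zero.
3. Working in radians, calculate p = atan2(B′, A′)/(π/2).
4. From your individual plates, obtain each SNP's mean and standard deviation of p for AA, AB and BB. Favour SNPs with cleanly separated classes.
5. Convert pool values by linear interpolation, with those three means representing 0, 0.5 and 1. Clamp anything beyond them.

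Expect the calibrated values to follow closely what typing the pool members individually would give. Average the three pools from each ground and report that as its frequency.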